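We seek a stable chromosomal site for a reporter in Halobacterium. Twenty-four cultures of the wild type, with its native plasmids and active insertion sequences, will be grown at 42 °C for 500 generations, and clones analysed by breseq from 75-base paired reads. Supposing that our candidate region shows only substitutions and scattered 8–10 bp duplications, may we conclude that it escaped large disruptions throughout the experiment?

This argument rests on the absence of a category from an automated report, and that category includes repeats far longer than the reads. Silence is weak evidence in those circumstances. Sequence from a fresh copy can be credited to its relatives elsewhere, which probably accounts for large events appearing as minor local edits.

The duplications that the proposal would find reassuring are the size that Halobacterium elements create on either side of themselves when they insert. The authors could therefore certify a region as stable on the very evidence that it is repeatedly hit, and put their reporter there.

The proposal should state that breseq may show a whole insertion as "(8 bp)1→2" without naming an element, and should presume that calls of about 8–11 bp are insertions pending examination. Every such call in the candidate region warrants inspection of clipped reads, followed by PCR from unique flanks beside the wild type, with extension sufficient for several kilobases. A product larger by roughly 0.5–2 kb should be sequenced from both ends and counted against the site. Only calls shown to consist of two adjacent copies should be scored as minor.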